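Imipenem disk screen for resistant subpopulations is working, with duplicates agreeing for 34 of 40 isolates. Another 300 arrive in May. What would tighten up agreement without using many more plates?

I'd start by tightening the reading rule and adding a third plate only when duplicates disagree. At your current 15% discordance, that means about 45 extra plates on top of 600.

First, look at the colony counts for the six discordant pairs. If they're mostly zero versus one or two, you're seeing sampling noise: an isolate averaging one colony per zone will give a blank about 37% of the time. If they're zero versus twenty, suspect inoculum, disks or a mixed culture. If two people score the same plate differently, the problem is the reading rule.

For sampling noise, put two or three imipenem disks on each 90 mm plate, spaced so the zones don't overlap, and sum the counts. That samples more cells with no more agar. A heavier lawn can also help, but it changes what the screen detects, so you'd need to revalidate it.

For reading, count only discrete colonies at least 2 mm inside the edge, under the same lighting and at fixed times, such as 18 and 48 hours. As a starting rule, call zero per plate negative, one to four equivocal and five or more positive, then adjust against population analysis. Record counts and photograph the plates so you can change the cutoff without repeating anything.

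For setup, use a densitometer, swab within 15 minutes, and make suspensions from several colonies at the same passage. Reserve one lot each of agar and disks. Imipenem is particularly unstable, so keep stock disks frozen with desiccant and let them reach room temperature before opening. Include a known positive and negative in each batch.

Before May, try the revised method blind on the six discordant isolates and six concordant ones, using separate suspensions. In the main run, send persistent equivocals for population analysis, along with a few clear positives and negatives, since duplicates can agree and still both miss a rare subpopulation.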